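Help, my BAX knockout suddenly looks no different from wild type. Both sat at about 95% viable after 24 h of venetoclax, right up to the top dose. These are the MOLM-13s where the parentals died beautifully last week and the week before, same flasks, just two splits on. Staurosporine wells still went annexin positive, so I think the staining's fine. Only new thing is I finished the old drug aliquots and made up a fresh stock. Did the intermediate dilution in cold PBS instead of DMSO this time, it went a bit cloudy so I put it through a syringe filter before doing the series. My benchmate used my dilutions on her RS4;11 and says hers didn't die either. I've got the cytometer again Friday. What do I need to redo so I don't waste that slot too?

Redo the venetoclax dilutions, because you almost certainly filtered the drug out. It is barely soluble in water, so the cloudiness in cold PBS was precipitate. RS4;11 cells are very sensitive, so their survival points to the same cause, and this run says nothing against your knockout.

Discard the PBS intermediate and everything made from it. The new DMSO stock is probably fine if it is clear and was never filtered, but check the label and concentration calculation. Make the whole series in DMSO at 1,000 times the final concentrations, then dilute each into warm complete medium and mix immediately, with no PBS or filtering. That gives 0.1% DMSO throughout, which your vehicle wells should match. Use your previous dose range, or about 1 nM to 1 µM.

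Since the stock is also untested, try it before Friday. By Wednesday, treat parentals, and RS4;11 if she can spare some, with vehicle, 100 nM and 1 µM. Check them the next morning by trypan blue or CellTiter-Glo, where killing should be obvious. If they survive, suspect the stock and use fresh powder or a borrowed aliquot known to work. Including that aliquot in the pilot would save you a day.

On Thursday, plate parentals and knockouts side by side at your usual density, timed for a 24-hour readout. Keep staurosporine, unstained and single-stain controls, and add RS4;11 as a control for the drug itself. If there is no time for a pilot, run the new and borrowed stocks in parallel. Look at the top-dose parentals under the microscope before staining on Friday, and tell your benchmate that her experiment needs repeating too.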